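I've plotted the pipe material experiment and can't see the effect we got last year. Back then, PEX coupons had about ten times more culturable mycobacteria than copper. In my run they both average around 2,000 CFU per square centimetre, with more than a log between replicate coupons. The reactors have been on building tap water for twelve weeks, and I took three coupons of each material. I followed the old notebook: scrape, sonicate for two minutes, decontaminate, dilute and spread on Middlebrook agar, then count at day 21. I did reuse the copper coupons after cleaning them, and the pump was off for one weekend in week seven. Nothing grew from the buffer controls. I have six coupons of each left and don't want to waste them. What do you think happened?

My best bet is that coupon variation is hiding whatever difference exists. With three coupons per material and over a log between replicates, you could easily miss a tenfold effect, so this run doesn't yet contradict last year's. Patchy biofilm, uneven scraping, clumping and decontamination losses all add scatter. Plot the individual log counts and check whether the confidence interval for the difference includes one log.

Check too that the colonies are mycobacteria. In water with a heavy background, other organisms can survive decontamination and dominate antibiotic-free Middlebrook agar, and biofilm may behave similarly. Acid-fast stain at least 10% of colonies at random, correct each coupon's count by its own positive fraction, and see whether last year's were confirmed.

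Then compare the absolute counts with last year's. If copper has risen, reuse is my next suspect, because cleaning changes the surface and its copper release, and may leave old biofilm in pits. If PEX has fallen, suspect poorer recovery, younger biofilm or changed water, and compare run length, temperature, pH and disinfectant residual. The pump stoppage comes last, given five weeks of recovery. Your clean buffer controls argue against contamination but say nothing about recovery or selectivity.

Leave the twelve coupons running while you test the method on biofilm from spare reactor tubing. Split one suspension into three decontaminated and three untreated portions, plating the latter on selective agar such as NTM Elite. Disagreement within a set points to clumping or handling, so add 0.05% Tween 80 and vortex with glass beads. A large loss of confirmed mycobacteria after treatment calls for gentler decontamination or selective agar alone. Scrape and sonicate the tubing again to see what the first pass missed.

Once that is consistent, harvest all twelve together, alternating materials and recording reactor position. Plate in duplicate, keeping a portion on the old method for comparison, and freeze some for qPCR as a fallback. Count and confirm at day 21 and again at six weeks for slow growers. Six per material gives you a reasonable chance of seeing a tenfold effect, so don't split them across time points.

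If the replicates tighten and the materials still match, accept that result for this run, and next time compare new copper, reused copper and PEX in duplicate reactors.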